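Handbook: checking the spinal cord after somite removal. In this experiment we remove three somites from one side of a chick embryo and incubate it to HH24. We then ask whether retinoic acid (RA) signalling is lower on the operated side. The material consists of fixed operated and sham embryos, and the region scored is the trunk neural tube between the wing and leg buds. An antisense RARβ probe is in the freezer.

Use the RARβ probe. It would mislead in the tailbud at this stage, where RARβ stains weakly despite active signalling and Crabp2 is needed. This experiment scores trunk neural tube, where RARβ is a useful readout.

1. Hybridise operated and sham embryos in one batch, with a sense control. Shared conditions make the stains comparable, and the sense probe shows background.
2. Stop all colour reactions together, before the neural tube saturates. Overdevelopment can hide a difference between sides.
3. Cut transverse sections through the gap and the intact levels on either side. Each section then carries its own unoperated comparison.
4. Confirm that somite tissue is missing at the level scored. Any that remains can still supply RA.
5. Score the operated half as weaker, equal or stronger, and do the same in shams. This separates somite loss from the effects of surgery.
6. Report consistently weaker staining, if absent from shams, as evidence of reduced signalling. Keep the claim qualitative, because colour intensity does not measure RA concentration.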